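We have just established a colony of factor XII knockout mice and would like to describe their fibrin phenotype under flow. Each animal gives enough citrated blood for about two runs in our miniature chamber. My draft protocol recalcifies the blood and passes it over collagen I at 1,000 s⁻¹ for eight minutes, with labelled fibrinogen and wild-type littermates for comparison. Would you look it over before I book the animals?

Add a collagen spot carrying tissue factor (TF), and compare the genotypes chiefly there. If wild-type blood hardly forms fibrin on collagen, the knockout has almost nothing to lose. Immobilised TF raises that baseline without necessarily removing the need for factor XII, so the absolute gap can widen.

This expectation comes from limited human evidence, and other groups' findings are mixed. Check it in wild-type mice first.

1. Lay down two 2 µL spots of 50 µg/mL collagen. Rinse after an hour, overlay the downstream one with roughly 500 pM TF, and block.
2. Tune TF until wild-type fibrin builds mostly during the last four minutes. Mouse blood may need a different amount.
3. Confirm that collecting blood into 40 µg/mL corn trypsin inhibitor, which blocks FXIIa, reduces this fibrin. Otherwise, adjust TF again.
4. Confirm that 1 µM inactivated factor VIIa suppresses fibrin and that combining the blockers works best.
5. Image both genotypes every two minutes, thresholding above platelet-bound fibrinogen.

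Report wild-type minus knockout coverage on each surface, along with the wild-type baselines.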